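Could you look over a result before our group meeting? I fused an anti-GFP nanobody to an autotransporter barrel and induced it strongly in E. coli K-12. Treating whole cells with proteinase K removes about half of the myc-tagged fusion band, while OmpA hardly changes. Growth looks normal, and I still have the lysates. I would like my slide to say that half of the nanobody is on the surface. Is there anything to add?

Your only integrity control is OmpA, and you are overexpressing folded cargo that can destabilize the envelope. OmpA can stay nearly intact while almost half of a soluble periplasmic protein is lost, so your result could arise with no display at all. For now, the slide should say "exposure undetermined."

Blot those same lysates for SurA. Empty-vector cells cannot substitute, because they lack any damage your fusion causes. Across replicates, divide treated by mock signal for the fusion (F) and SurA (S). If the ratios agree within their variation, exposure was not demonstrated. If F is clearly lower, exposure is supported, and 1 − F/S estimates it roughly. That correction is unvalidated and assumes that internal fusion and SurA are lost equally. If S is low, keep the claim qualitative and repeat with weaker induction or a 60-minute digestion on ice.

Then stain unpermeabilized cells for myc beside displayed and periplasmic controls, remembering that a hidden tag can also give a negative. Check for elongation by phase contrast, since normal growth does not exclude stress.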